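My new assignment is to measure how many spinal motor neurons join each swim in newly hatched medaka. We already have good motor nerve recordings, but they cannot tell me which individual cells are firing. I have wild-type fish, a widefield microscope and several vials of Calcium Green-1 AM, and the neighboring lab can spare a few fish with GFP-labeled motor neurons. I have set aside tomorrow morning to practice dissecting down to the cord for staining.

On reflection, I should stop that dissection at the skin. In zebrafish larvae, dye placed on intact muscle labels most nearby motor neurons, apparently by entering their axons. Digging deeper could sever those axons, spoil my nerve recording and give interneurons access to dye. Those risks are inferred rather than measured, but the gentler preparation is the sensible first attempt. I also need to allow a whole hour, since a brief soak may leave the cell bodies faint.

For the stock, I will dissolve 50 µg of dye in 20 µL of Pluronic F-127:DMSO (1:4). A 1:50 dilution in Ringer's gives about 40 µM. Starting from the zebrafish doses, I will anesthetize with 0.02% tricaine, confirm that the fish is unresponsive, and skin both sides of the midbody. The muscle then sits in dye for sixty minutes in darkness. After a thorough rinse, I will paralyze with 0.1 mM α-bungarotoxin and wash away the tricaine.

I can film at about 20 Hz through our 40× dipping lens, with the nerve electrode at a cleft between myotomes. For each soma, I will subtract background and compute (F − F0)/F0, taking F0 from about ten quiet frames. A 10% rise is my provisional cutoff, to be compared with the noise between swims. Some well-loaded cells will probably sit out any given swim.

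What I cannot assume is that medaka load like zebrafish. I will treat the borrowed GFP fish identically with Rhod-2 AM, whose red emission separates from GFP, although its calcium responses are too weak for my main recordings. I need both the share of GFP cells containing dye and the share of dyed cells lacking GFP. Roughly four fifths and one twentieth would match expectations for zebrafish, where the evidence is itself slim. Even then, I am assuming that Calcium Green goes where Rhod-2 does.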